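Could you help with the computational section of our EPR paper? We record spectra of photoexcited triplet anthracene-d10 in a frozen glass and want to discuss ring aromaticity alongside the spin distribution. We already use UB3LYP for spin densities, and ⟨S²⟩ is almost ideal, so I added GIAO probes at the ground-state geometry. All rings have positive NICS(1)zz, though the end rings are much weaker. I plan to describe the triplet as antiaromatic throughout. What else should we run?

Test the end rings before writing that sentence. UB3LYP makes small acene triplets look more antiaromatic than full π-space CASSCF does, by something like 10–30 ppm. This happens even with an excellent ⟨S²⟩ and could account for your entire end-ring value.

1. Keep your geometry and run state-optimized CASSCF(14,14)-GIAO/6-311G(d) in Dalton, with every valence π orbital active. This is the step that matters most, and deuteration does not change the electronic calculation.
2. Verify the triplet by symmetry and dominant configurations, since states can come out in the wrong order.
3. Evaluate −σzz at 1 Å above each center, using only orbital shielding. Clearly positive means antiaromatic, clearly negative means aromatic, and within a few ppm of zero means nonaromatic.
4. If CASSCF is beyond your resources, rerun your present input with UHF, which tends to err toward aromaticity. Keep assignments supported by both methods. For modest values on opposite sides of zero, publish both as indicating a probably nonaromatic ring, without presenting them as error bounds.
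5. Check that isotropic NICS(0) and NICS(1) are also near zero for any ring you call nonaromatic. Do not rely on NICS(0)zz, which can stay strongly positive there.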